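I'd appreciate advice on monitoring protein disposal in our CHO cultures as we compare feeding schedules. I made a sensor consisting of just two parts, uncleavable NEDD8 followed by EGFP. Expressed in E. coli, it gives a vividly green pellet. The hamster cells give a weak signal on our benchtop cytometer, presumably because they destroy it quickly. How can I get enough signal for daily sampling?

Most people would reach for a stronger promoter, but that would probably just make more dark protein. Directly attached NEDD8 suppresses EGFP fluorescence in mammalian cells, however green the bacteria look.

Instead, place an eight-residue spacer after NEDD8, which should brighten the sensor and preserve its short lifetime. That needs confirming in CHO cells. Give them 10 µM MLN7243 for two to three hours to stop ubiquitin activation, then divide the fluorescence increase by the protein increase on a quantitative GFP blot. Include an established destabilized GFP, and revise the spacer if yours is severalfold dimmer.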